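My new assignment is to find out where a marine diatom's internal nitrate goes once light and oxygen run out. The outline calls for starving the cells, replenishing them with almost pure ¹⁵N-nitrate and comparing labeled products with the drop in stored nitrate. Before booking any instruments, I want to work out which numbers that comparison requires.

Products inherit roughly the isotope mixture of a well-mixed store. In Skeletonema marinoi, starving and replenishing can leave that store only about half labeled, so counting ¹⁵N alone misses product and creates a false gap.

I therefore need my own culture's starting fraction, f, which is stored ¹⁵N-nitrate divided by total stored nitrate. The cadmium/sulfamic acid assay supplies the numerator, and a NOx analyzer supplies the denominator. I'll book both for three washed time-zero samples per loading, and divide every labeled product by f before comparing their sum with the nitrate lost.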